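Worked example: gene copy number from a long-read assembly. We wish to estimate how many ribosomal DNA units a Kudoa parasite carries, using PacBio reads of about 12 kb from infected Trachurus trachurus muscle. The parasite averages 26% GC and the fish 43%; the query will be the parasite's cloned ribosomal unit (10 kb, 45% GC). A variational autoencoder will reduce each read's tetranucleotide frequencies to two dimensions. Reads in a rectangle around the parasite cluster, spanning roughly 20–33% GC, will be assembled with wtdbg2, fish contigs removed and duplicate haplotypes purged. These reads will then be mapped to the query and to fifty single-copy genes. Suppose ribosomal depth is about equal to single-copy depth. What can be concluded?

We are dividing ribosomal depth by single-copy depth, which gives copy number only if both kinds of read survive selection equally well. Losing some ordinary parasite reads at the rectangle's edges would matter little, since the median of fifty genes tolerates a few dropouts.

But let's follow a ribosomal read. From inside a tandem array it is about 45% GC, far outside our rectangle and close to the fish. Even one 10 kb unit with 2 kb of typical flank averages about 42%. To get below 33%, a 12 kb read can contain only roughly 4 kb of ribosomal sequence. We therefore keep most single-copy reads while discarding essentially every read from an array's interior, so the losses cannot cancel.

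What remains comes from array edges, isolated units or fragments. These could give about single-copy depth whether the genome holds a few units or hundreds, and coverage would probably be concentrated in parts of the query.

We cannot conclude that the parasite has one unit, and the true number is probably much higher. We should map the unfiltered reads to the query and the fifty genes, including fish ribosomal DNA as a competing reference. We can then recalculate the ratio over parasite-specific stretches and check for reads spanning adjacent units.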